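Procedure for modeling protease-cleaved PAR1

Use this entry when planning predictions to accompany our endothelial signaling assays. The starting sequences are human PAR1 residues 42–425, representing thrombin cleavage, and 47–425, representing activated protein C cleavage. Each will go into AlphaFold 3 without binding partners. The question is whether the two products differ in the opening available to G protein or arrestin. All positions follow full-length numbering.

1. Inspect 25 models per product, counting those with the C-terminal tail in the opening. AlphaFold 3 frequently inserts this disordered segment in partner-free human PAR1, and distances alone won't reveal it. If none show insertion, retain the tail and reinspect at the end.

2. If any do, predict 42–390 and 47–390 with the original seeds. Deleting coordinates is no substitute, because nothing else moves.

3. Verify that helix 8, following the final membrane span, stays folded and that a slightly different endpoint agrees. This guards against effects of the cut itself.

4. Compare alpha-carbon separations 200–314 and 290–375 between lengths, including the proportion of narrow models. Without the tail, the thrombin product is wide while the activated protein C product tends to be narrow, a contrast that insertion could obscure.

5. Extend to 20 seeds of five models each. Use differences to propose assays, since model counts are not equilibrium populations.

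6. Choose the input. Truncation discards any real tail contacts, so keeping the tail is reasonable if the distributions still match. If either product shifts, end both at 390 and report the shift.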